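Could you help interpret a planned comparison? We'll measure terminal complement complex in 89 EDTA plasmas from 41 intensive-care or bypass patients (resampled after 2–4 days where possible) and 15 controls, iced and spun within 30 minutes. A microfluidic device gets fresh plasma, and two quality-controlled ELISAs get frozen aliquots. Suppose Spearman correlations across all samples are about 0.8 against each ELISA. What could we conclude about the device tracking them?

Spearman correlation measures whether two methods put samples in the same order. That suits terminal complement complex assays, whose different antibodies and calibrators often give different numerical scales. EDTA, ice and prompt spinning limit complement activation after collection, and the complex generally tolerates deep freezing and a single thaw, so fresh and frozen aliquots should present much the same analyte.

Your 89 samples come from 56 people, so it is worth asking whether the repeats flatter the result. To create a correlation this strong, they would need to give a few unusually concordant patients most of the weight. Here, each person supplies only one or two samples, and each sample is measured separately by every method. The main effect is that a confidence interval assuming 89 independent observations would be somewhat too narrow. Even counting only 56, a correlation of 0.8 has a rough 95% interval of 0.65 to 0.9, which leaves the interpretation intact. Bootstrapping by person will give you a suitable interval to report.

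You could therefore conclude that the device tracks both ELISAs well across the range found in these patients and controls: samples that read high or low by ELISA generally do so on the device. Finding this against two assays supports the view that it is responding to terminal complement complex. The correlation between the ELISAs themselves is a useful benchmark, because if that is also near 0.8, the device follows them about as closely as they follow each other.

Report it as strong rank agreement between fresh-plasma device readings and conventional ELISA measurements. Interchangeable concentrations and the tracking of changes within a patient are separate claims, which you would address with a Bland–Altman analysis on a common scale and a comparison of the paired changes.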